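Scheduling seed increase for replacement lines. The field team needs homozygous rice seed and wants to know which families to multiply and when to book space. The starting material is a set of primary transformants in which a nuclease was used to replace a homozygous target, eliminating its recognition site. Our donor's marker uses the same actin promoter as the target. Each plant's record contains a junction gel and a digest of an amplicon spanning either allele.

Book multiplication for after one generation of progeny testing.

1. Map primers across the whole donor. Its shared promoter allows recombined copies to produce a genuine junction at random locations.
2. Score cut signal over total signal against a completely digested starting-line control, because failed digestion mimics resistance.
3. **Give first places to fully resistant plants with a junction, whether correct or oversized.** Loss of both sites probably reflects the strong, early cutting that yields heritable replacement. Extra length may simply reflect end joining on one side.
4. Keep half-cut plants as reserves. Even with perfect junctions, they often carry misplaced donor or changes absent from the germline.
5. Self candidates and genotype about twelve offspring each, or more for suspected chimeras, because resistance can also arise without replacement.
6. Retain junction-positive offspring that lack the original allele and have a purely donor-derived spanning product. These are the prospective seed parents.
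7. Verify both ends by blotting and long-range PCR before multiplying, since one good junction says little about the other.

The ranking has little validation, so promise quantities only after confirmation.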